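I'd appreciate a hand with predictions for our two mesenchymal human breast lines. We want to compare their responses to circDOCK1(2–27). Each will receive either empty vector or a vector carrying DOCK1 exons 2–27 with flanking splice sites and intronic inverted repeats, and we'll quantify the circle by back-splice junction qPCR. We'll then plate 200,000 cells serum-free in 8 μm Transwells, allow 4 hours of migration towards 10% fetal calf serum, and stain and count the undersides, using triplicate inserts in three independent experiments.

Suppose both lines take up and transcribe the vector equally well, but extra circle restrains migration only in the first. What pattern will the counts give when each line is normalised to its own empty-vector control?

The main thing to check is whether the filter could limit the counts and hide a real difference. Assuming 6.5 mm inserts, you have about 0.33 cm² and roughly 30,000 pores, so 200,000 cells means about six per pore and somewhat more than a monolayer. That is crowded, but pores can be reused, and the underside can hold very roughly 30,000 to 60,000 cells. If around 5 to 15% cross in four hours, you would have 10,000 to 30,000 there. A very fast line could approach the ceiling and shrink the apparent effect, but erasing it would require even the slowed cells to fill the underside, which is unlikely so soon.

The timing otherwise suits you. Serum proteins need hours to equilibrate between compartments through the filter, so a useful gradient should persist for much of the assay. With doubling times of roughly a day or more, cell numbers rise by only about 10% in four hours, and differences in growth would contribute a few percent at most.

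Equal transcription also needn't give equal circle, because back-splicing competes with linear processing and may differ between lines. However, the inverted repeats promote circularisation with little need for epithelial splicing factors, and stable circles accumulate over a day or two. A severalfold difference could affect the size of a response, but failure to make circle in one line is unlikely, and your junction qPCR would show it.

I would expect the first line to fall below its empty-vector value of 100%, and the second to remain near 100%, with junction signal raised in both. The size of the fall can't be predicted from these facts and will be diluted by any untransfected cells. Normalising each line to itself removes their different baseline migration rates and preserves that contrast.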